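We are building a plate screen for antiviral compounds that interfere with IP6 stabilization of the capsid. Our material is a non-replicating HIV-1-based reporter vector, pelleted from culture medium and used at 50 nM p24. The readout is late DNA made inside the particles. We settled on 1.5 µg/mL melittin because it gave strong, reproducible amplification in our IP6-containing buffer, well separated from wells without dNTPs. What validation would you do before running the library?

Make sure that leaving out IP6 sharply lowers your signal, since that mimics the kind of hit you want. Separation from dNTP-free wells only establishes that DNA is being made. At your input, melittin below approximately 2.5 µg/mL can let late products accumulate without added IP6, possibly nearly to the supplemented level. Incompletely removed envelope may be protecting the cores, so a useful compound could look inactive.

I would devote one plate to choosing the dose.

1. Use the screening stock at 50 nM p24 throughout. Make the reactions in 50 mM Tris (pH 7.5), 100 mM NaCl and 1 mg/mL albumin, with 5–8 µM of each dNTP and 1.65 mM total ribonucleotides plus equimolar magnesium. Match the solvent concentration planned for the screen.
2. Assign columns to 1, 2.5, 5, 10 and 20 µg/mL melittin, treating 10 as the provisional working dose.
3. Give half the rows 40 µM IP6 and the others none. Reserve wells that omit melittin and wells that omit dNTPs.
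4. Seal the plate, hold it at 37°C for 16 hours, and quantify early and late products.
5. For each column, divide mean late copies in the IP6 rows by the mean in the unsupplemented rows. This is your screening window. When the unsupplemented wells reach the no-dNTP background, it is a minimum estimate.
6. Screen where the window is wide and no longer increasing, and where IP6 wells retain a strong signal. Keep zero-IP6 controls on every library plate.

Should unsupplemented wells stay high, verify that their signal needs dNTPs, then increase melittin. A drop confined to those wells suggests that membrane disruption was inadequate.

Don't treat 2.5 µg/mL as a firm boundary. The evidence behind it is sparse, and membrane protection remains a hypothesis. Pelleted vector can also carry extra lipid that may shift the dose you need, so repeat this plate for each new vector preparation or melittin lot.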